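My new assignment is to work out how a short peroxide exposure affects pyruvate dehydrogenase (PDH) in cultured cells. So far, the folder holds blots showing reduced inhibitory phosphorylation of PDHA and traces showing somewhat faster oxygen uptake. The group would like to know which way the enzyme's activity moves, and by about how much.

Most people would start by quantifying the bands and calling it activation. I expect inhibition, because peroxide reversibly oxidizes three cysteines in the DLAT subunit, and this can outweigh the phosphate loss. Glutamine burning could account for the faster oxygen uptake.

So I will isolate mitochondria from treated and untreated cells with phosphatase inhibitors, omit reductants that might reverse the oxidation, and compare measured PDH rates per unit protein. Since laboratories disagree on how widely this holds, I need that result from our own cells before stating a direction.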